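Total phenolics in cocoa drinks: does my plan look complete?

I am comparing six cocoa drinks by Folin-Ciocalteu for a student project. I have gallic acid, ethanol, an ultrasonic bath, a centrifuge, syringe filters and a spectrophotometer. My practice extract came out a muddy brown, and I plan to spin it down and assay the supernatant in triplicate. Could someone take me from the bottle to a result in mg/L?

Best answer: Change the order. Develop the colour in the muddy extract, and remove the solids just before reading. Particles scatter light, so they must go eventually, but they can retain reactive compounds even after sonication in ethanol. Leaving them in probably lets those compounds contribute colour. In cloudy juice, early removal can cost a fifth to a third of the Folin value, and a hard spin loses at least as much as a filter.

Sonicate one volume of drink with four volumes of ethanol for 30 minutes. Resuspend the extract whenever you dilute or pipette it, and run the whole Folin reaction on a cloudy aliquot. Then pass the mixture through 0.22 μm Nylon 66 and read promptly at 760 nm. Filtering can be slow, so stagger your tubes to give each the same reaction time. Handle standards and reagent blanks identically.

With standards in mg/L, gallic acid equivalents equal dilution factor × (blank-corrected absorbance − intercept) / slope. Include the fivefold extraction dilution in that factor.

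The evidence for this is narrow and may not carry over to cocoa, so check it. Compare reacted standards with and without filtration to see whether the membrane binds colour. Run a filtered sample blank without colour reagent, and confirm that two dilutions agree. Then split a few extracts, including your thickest and thinnest, and process them in both orders. The percentage shortfall is 100 × (1 − result clarified before / result clarified after).

If that is negligible, your original plan is fine. Otherwise, react first, because losses may differ between drinks and no single correction will repair the ranking. Close triplicates and good recovery of a gallic acid spike will not warn you. Finally, Folin also detects ascorbate and other reductants, so any extra signal may not all be phenolic.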